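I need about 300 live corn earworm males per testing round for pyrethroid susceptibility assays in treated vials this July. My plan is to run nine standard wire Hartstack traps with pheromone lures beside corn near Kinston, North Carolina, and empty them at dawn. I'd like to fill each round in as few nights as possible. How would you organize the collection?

The most useful change is to put white cheesecloth on the traps. Males find a trap by sight as well as scent, and at corn edges in your state, bare wire yields fewer moths. The improvement can be around 1.4-fold, 1.8-fold or fivefold. Why it differs so much remains an open question, so schedule your assays around a modest increase.

1. Get white and yellow cheesecloth that has been dyed, fixed and washed with no detergent. Yellow can equal or exceed white, whereas green isn't dependably better than bare wire. Skip spray paint. Its smell may disturb trapping, although only anecdote suggests so.

2. Enclose both the cone and the collector. This is the part to get right, because cloth on the collector alone offers no clear advantage. Make three traps white and three yellow, and leave three bare.

3. Arrange three blocks along the corn, each holding one trap of each kind at 20 m spacing.

4. For six nights, advance every trap one position within its block each night, and exchange lures among traps. That keeps a good corner or a strong lure from passing for a good trap.

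5. Each dawn, count all the males before choosing vigorous ones for the vials, and keep those out of the heat. Divide each kind's catch by that night's total, so that one heavy flight doesn't settle the comparison.

If cloth proves awkward, a white plastic top on the wire cone can roughly double the catch, putting it about even with a commercial white nylon cone. If growers also see your counts, tell them not to assume that bare-trap spray thresholds apply to covered traps.

After the sixth morning, convert all nine to a cloth that has consistently outcaught bare wire. If neither has, collect with bare traps and allow more nights per round.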